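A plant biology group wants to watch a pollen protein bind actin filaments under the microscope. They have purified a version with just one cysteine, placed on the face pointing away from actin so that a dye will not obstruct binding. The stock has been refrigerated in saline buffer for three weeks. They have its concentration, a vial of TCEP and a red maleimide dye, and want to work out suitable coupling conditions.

Confirm monomer on a nonreducing gel before adding dye, starting with 10 mM DTT for 30 minutes and removing it thoroughly afterward. This follows from the competing reactions. Cysteine labeling is proportional to free thiol, which a disulfide dimer lacks, and some dimers withstand TCEP. Lysines react slowly but remain available, so their share grows with time when thiol is scarce. The product may still bind actin. Label immediately after desalting, with fivefold dye for two hours, and establish the attachment position by peptide mapping.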